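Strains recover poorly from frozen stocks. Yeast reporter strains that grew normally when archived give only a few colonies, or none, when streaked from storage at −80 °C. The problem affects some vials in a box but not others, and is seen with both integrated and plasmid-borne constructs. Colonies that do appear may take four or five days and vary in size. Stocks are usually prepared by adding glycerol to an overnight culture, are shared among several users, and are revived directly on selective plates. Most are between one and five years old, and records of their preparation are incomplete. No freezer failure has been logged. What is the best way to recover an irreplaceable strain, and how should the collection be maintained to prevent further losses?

Revive the strain on YPD without selection. Repeated thawing is the likeliest cause, followed by poorly mixed or insufficient glycerol, and immediate selection adds stress.

1. Keep the vial on dry ice and scrape generously onto YPD agar and into liquid YPD. Allow a week at 25 to 30 °C.
2. Transfer survivors to selection and verify the reporter in several clones. Test growth on glycerol, since small colonies may be petites.
3. If nothing grows, thaw and plate the remainder, saving some for PCR or plasmid rescue to rebuild the strain.
4. Refreeze fresh, verified cultures, thoroughly mixed with glycerol to 15% final, starting with the most used strains.
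5. Keep a working vial and a master in separate freezers, record their preparation, and have everyone scrape without thawing.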